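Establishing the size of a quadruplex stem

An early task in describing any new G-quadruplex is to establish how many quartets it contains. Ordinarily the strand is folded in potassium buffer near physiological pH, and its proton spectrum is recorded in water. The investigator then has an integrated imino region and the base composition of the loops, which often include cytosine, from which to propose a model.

Where loop cytosines can pair over a quartet, one neutral spectrum is insufficient. Their protonation exchange may render its four iminos undetectable, so a four-tier stem appears three-tiered, possibly even after cooling.

Fold once, then collect spectra spanning pH 4.5 to 9.4, with several below 6. At maximum imino intensity, express one conformer's Hoogsteen area in single-proton units and divide by four. Support for this effect is limited, and acid can also change topology. Confirm that aromatic conformer ratios and the remaining fingerprint are preserved before assigning that number to the neutral form.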